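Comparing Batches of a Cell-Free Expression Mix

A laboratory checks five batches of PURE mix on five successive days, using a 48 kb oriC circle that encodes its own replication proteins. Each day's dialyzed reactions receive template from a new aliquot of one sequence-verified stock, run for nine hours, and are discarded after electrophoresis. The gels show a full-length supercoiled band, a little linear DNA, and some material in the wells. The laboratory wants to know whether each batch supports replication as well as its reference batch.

Smaller circles become a problem when products seed further reactions. They probably form through breakage and religation, and their faster copying lets them gain ground at each transfer. A short series of that kind calls for trying 8% (w/v) dextran 200,000 in the reaction and outer buffer before resorting to droplets.

Here, every reaction starts from the verified stock. Nothing made on one day enters the next, so byproducts cannot accumulate across the week. The ordinary bulk assay is appropriate, with no need to introduce dextran or compartments.

1. Prepare replicate reactions of the test batch and the reference batch on the same day. Keep all accessory proteins and buffers identical.

2. Use 50 pM template in 10 µl, dialyzed against 150 µl across a 6–8 kDa membrane. Shake for nine hours at 37°C.

3. Dilute an aliquot fivefold into replication buffer with supercoiling and repair enzymes and RNase A, and hold it at 37°C for 15 minutes. This step matters because unfinished intermediates would otherwise be missing from the measured band.

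4. Run the samples on 0.5% agarose beside a dilution series of the stock. Quantify the full-length supercoiled band within the range of the standards, and correct for sample dilution. A little linear DNA and some signal in the wells are normal.

5. Divide supercoiled output by input to obtain fold amplification. For example, an output of 2 nM would represent fortyfold amplification, or a little over five doublings. Do not add doublings across days, because these reactions do not form a lineage.

6. Divide each batch's mean amplification by that of the same-day reference. Judge the ratio against replicate scatter and an acceptance limit chosen beforehand.

If a batch falls short, repeat it, then add purified replication proteins in groups and singly to locate the shortage. A passing batch is qualified for single-round use.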